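To learn whether a bacterium can trigger fungal pigment from a distance, one grows them apart on agar. I note that the fungus must be kept sparse. Thick growth hardly colours, possibly because the inducing chemical is spread among too many cells.

Counting DNA breaks has a similar catch. An enzyme tags broken ends with fluorescent nucleotides, but natural nucleotides in the mixture probably get added faster, so some ends stay invisible. In both, I see a signal lost because other takers use what it depends on.

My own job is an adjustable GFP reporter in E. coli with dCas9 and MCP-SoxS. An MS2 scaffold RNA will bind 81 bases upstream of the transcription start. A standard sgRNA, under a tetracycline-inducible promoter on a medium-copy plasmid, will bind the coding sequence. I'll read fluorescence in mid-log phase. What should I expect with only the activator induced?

I would have said bright cells, but uninduced promoters leak. My dCas9 is the shared enzyme, and the sgRNA resembles the favoured natural nucleotide. Even a little could both displace the activator and block GFP directly. Activation might almost vanish, and I'd wrongly reject the upstream site.

Plain sgRNA appears to capture dCas9 better than scaffold RNA, and can interfere without any target. Other labs' results vary, so I must check. I'll put both guides on the b2 scaffold with one 3′ MS2 hairpin, since downstream binding represses even with SoxS attached, and I'll use a tight promoter. I'll measure neither, each and both, then repeat without the repression site. If inducing the repressor still lowers GFP there, I'll suspect competition and express less. If activation is poor only with the site present, even uninduced, I'll tackle leak.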